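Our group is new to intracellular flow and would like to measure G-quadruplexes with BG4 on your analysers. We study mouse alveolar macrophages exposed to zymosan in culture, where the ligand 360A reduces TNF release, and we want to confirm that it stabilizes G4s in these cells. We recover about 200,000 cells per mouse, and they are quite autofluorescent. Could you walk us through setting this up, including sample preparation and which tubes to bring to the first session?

Start with a pilot pooling about five mice, allowing 100,000 cells per tube. Use Alexa Fluor 647, since autofluorescence is lower in far red.

Detach gently, apply fixable near-infrared viability dye, fix in 2% formaldehyde for 15 minutes and permeabilize in 0.1% Triton for 10. Treat with RNase A, then serum and Fc block. Stain with BG4 (initially 2 µg/ml, one hour), rabbit anti-FLAG and secondary. V-bottom plates reduce losses.

Bring unstained, viability-only, DAPI-only, no-BG4 with zymosan, and DNase controls, plus vehicle and 360A, each with and without unlabelled zymosan. Add compensation beads and stained zymosan alone, since particles can bind antibodies.

Judge stabilization from 360A versus vehicle without zymosan, at your TNF assay's dose and timing. In macrophages, LPS co-treatment can erase pyridostatin's BG4 increase while cytokines stay suppressed. Whether your combination does likewise is uncertain, but your zymosan pair will check.

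Titrate beforehand on RAW 264.7 cells, with pyridostatin as a positive control. Compare live singlet medians across three independent pools, and confirm nuclear staining by microscopy.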